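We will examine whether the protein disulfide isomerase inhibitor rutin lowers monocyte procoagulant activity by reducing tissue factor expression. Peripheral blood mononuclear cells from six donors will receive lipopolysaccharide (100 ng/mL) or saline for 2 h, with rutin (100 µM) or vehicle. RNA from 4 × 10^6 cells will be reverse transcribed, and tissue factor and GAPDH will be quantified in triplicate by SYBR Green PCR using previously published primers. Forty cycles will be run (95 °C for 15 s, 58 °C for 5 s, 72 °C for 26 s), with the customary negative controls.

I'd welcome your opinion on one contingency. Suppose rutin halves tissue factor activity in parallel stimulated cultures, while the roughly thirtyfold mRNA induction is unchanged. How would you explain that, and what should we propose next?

If I imagine concluding wrongly that rutin acts after transcription, with every negative control clean, I first suspect that the PCR missed a real decrease. Halving the message shifts the signal by only about one cycle, and a parallel fall in GAPDH would hide it. That would require rutin to halve an abundant transcript within two hours, which seems unlikely, and raw GAPDH values at equal RNA input would reveal it. The thirtyfold induction also argues that the assay is following an LPS-responsive transcript with adequate range.

Next I wonder about timing. Two hours is near the usual peak of tissue factor mRNA, so it is a sensible sample, but faster decay afterwards would be invisible. That could matter if activity is measured several hours later, and much less if both are measured together.

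Finally, I ask whether the activity fell in the cells or in the assay. At 100 µM, carried-over rutin might interfere with coagulation enzymes or an optical readout, which vehicle controls cannot show. Washing should dilute it far too much for a twofold effect, and adding rutin to recombinant tissue factor would check this cheaply.

I would therefore take the result at face value: rutin lowers procoagulant activity downstream of mRNA accumulation. It could reduce translation or surface delivery, increase protein loss, or keep surface tissue factor in its cryptic state. The last fits PDI inhibition, but these data would not single it out.

I would propose measuring total and surface antigen alongside antibody-blockable factor Xa generation in intact and lysed cells, at two, four and six hours, with matching mRNA. Less total antigen would indicate reduced synthesis or increased loss, and less surface antigen alone would indicate trafficking. Unchanged antigen with activity restored by lysis would favour encryption. I would then add rutin only after induction, measure phosphatidylserine exposure, and use an unrelated PDI inhibitor or knockdown before crediting PDI.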